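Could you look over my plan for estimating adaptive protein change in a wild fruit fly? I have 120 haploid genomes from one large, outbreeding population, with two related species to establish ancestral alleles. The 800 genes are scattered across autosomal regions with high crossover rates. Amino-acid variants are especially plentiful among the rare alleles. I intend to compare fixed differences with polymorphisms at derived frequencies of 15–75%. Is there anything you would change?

Your window is reasonable, so go ahead. I would question it in a non-recombining sequence, where a sweep carries a whole haplotype to fixation along with its weakly deleterious mutations. Mid-frequency variants miss that relaxed constraint, and discarding the high-frequency ones then tends to exaggerate adaptation.

Your genes, however, cross over frequently in an outbreeding population. Beneficial alleles readily separate from harmful neighbours, so that reason for widening the window does not apply. Your excess of rare amino-acid variants is expected under ordinary purifying selection, and the lower cutoff is there to remove them.

Count non-synonymous and synonymous substitutions on your species' lineage, calling them kA and kS. Count the corresponding polymorphisms at 15–75%, calling them PA and PS. The McDonald–Kreitman estimate is a = kA − kS × PA/(PS + 1), and a/kA is the adaptive fraction. Resample genes for an interval, and publish the four counts with it. Mention the usual caveat that any mildly harmful variants remaining above 15% will pull the estimate down.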